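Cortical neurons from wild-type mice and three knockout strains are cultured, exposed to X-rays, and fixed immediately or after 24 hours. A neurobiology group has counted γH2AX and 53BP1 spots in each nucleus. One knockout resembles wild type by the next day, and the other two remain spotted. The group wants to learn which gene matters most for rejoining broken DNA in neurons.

Question 1. Run neutral comets on all four genotypes, above all the knockout that resembles wild type. Why does this come first?

Spots show that a cell is signaling damage, and strains need not signal equally. Since γH2AX and 53BP1 belong to one pathway, both may vanish from neurons whose DNA is still broken. The apparently dispensable gene could be the most important.

Question 2. How do the comets yield a ranking?

Choose a dose giving clear but unsaturated tails. Sample just after exposure and at 24 hours, staining sister cultures at that same dose. In at least three independent preparations, calculate E, the irradiated minus sham mean tail moment. Rank by E(24), give E(24)/E(0) as the fraction remaining, and tie strains you cannot distinguish. Tally apoptotic-looking comets separately, because dying neurons also fragment DNA.

Question 3. How far can the group trust the outcome?

Evidence for reversed rankings comes from one cell background, so neurons need their own check. Confirm any mismatch with a second physical assay. Absent tails cannot prove complete repair, since comets miss sparse breaks.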